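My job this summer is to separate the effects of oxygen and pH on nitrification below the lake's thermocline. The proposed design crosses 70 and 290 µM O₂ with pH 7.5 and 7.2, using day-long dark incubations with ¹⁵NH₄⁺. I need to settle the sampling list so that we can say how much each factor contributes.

Seeing the same small pH effect at both oxygen levels would tempt me to believe it. Yet in at least one lake, at both these levels, acidification cuts rates computed from initial ammonium labeling by 10–15% while nitrite isotope dilution shows no decrease.

I therefore need to see whether my label stays constant. Initial and final ammonium concentration and ¹⁵N fraction go on the list for all four treatments, so I can try recalculating with each mean fraction. I'll credit pH only with a decrease that survives this and recurs in freshly drawn water.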